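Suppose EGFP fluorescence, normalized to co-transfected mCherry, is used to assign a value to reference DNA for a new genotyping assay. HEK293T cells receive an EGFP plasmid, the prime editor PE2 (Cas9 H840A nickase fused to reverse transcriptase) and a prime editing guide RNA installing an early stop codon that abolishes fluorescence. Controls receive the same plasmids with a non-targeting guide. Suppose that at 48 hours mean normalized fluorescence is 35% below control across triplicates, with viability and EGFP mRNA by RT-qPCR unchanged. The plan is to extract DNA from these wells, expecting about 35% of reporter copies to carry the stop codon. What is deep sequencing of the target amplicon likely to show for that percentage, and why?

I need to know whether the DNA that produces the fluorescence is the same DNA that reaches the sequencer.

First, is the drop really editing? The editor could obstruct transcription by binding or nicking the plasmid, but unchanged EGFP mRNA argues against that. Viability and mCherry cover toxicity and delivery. But I have only checked RNA, and the number being used comes from protein. I need to know what EGFP would do if the editor visited the gene and wrote nothing. These controls cannot tell me, since their guide never sends it there, and mCherry is not targeted in either group.

I can identify that blind spot by thinking, but only experimental results can suggest what is in it. Nickase targeting by itself can dim a reporter moderately, without an edit and without a drop in its mRNA. That remains unexplained and rests on few observations, so I would not borrow a correction from another system. One extra set of wells, with this guide and a nickase missing the reverse transcriptase, would show how much dimming occurs here without prime editing.

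I should therefore read the 35% as editing plus a probable targeting background. Counting all of it as stop codons would inflate the reference value. Any unexpressed plasmid recovered from the wells would pull the sequenced percentage lower again.

I expect the amplicon to come back clearly short of 35% edited, and I would label the DNA with its sequenced percentage, reporting the fluorescence only as a reduction in protein.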